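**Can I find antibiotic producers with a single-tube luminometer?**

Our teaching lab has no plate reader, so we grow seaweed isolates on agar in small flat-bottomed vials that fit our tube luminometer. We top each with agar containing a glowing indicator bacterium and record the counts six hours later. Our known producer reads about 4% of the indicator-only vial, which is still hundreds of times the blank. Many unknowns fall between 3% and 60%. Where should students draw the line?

**Accepted answer**

Replace the top agar with broth before drawing any line. Your luminometer pools light from the vial just as a plate reader does from a well. An antibiotic that moves poorly through agar can darken the centre while leaving a bright collar against the wall. That could explain your 4%, and a long-exposure photograph from above would show it.

1. Suspend growing indicator in nutrient broth at 5 × 10^5 CFU/mL, and cover each culture with the same volume.
2. Prepare indicator-only vials, several indicator-free blanks, and vials of known producers and nonproducers.
3. Incubate at 30°C without letting them dry, and take counts at 24 and 48 hours.
4. Score a vial positive only if it reads no higher than the average blank plus four blank standard deviations.

A percentage cutoff would confuse antibiotics with ordinary competition, which also lowers the counts. This approach comes from microplates, so make sure your known strains sort correctly in vials. Students should treat positives as candidates and follow up with inhibition zones or extracts.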